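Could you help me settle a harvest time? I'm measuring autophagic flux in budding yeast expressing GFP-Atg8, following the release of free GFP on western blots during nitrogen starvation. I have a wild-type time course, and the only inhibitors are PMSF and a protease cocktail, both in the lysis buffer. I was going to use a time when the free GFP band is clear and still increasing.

Your plan is sound. When a lysosomal inhibitor acts on living cells, it can create reporter puncta unrelated to autophagy, and you need an autophagy-null strain to find the longest safe exposure. Your inhibitors arrive only at lysis, so there is no such exposure to limit. Choose a time on the rising part of your wild-type curve and use it throughout. Keep the bands within the detector's linear range, calculate free GFP divided by the sum of free GFP and GFP-Atg8, and compare that fraction across independent cultures.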